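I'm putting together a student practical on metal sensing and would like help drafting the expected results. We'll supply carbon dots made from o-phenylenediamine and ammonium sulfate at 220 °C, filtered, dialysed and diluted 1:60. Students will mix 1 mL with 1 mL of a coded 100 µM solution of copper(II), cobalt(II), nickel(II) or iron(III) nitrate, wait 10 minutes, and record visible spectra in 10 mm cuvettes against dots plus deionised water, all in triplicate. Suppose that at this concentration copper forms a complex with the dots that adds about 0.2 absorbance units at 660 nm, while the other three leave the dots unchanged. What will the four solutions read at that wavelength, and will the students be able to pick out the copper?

On mixing, each metal ion finds itself at 50 µM among dots at the same concentration as those in the reference cuvette, so the dots' own absorbance cancels. Over the ten minutes, copper meets surface groups and forms the stipulated complex. Nothing is then washed away or further diluted, so it should still be bound when read. The other ions leave the dots unchanged and can contribute only their own absorption or scattering.

These salts are visibly coloured in the bottle, which raises the possibility of a false response. However, their hydrated ions absorb very weakly at 660 nm, with molar absorptivities of roughly a few L/mol/cm or less. Even a generous value of 10 gives only 0.0005 at 50 µM in a 10 mm cell, four hundred times below the copper signal. Rivalling 0.2 would take tens of millimolar metal or more.

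Iron(III) has the most eventful wait, because at this dilution it hydrolyses and can form colloidal hydroxide, both in the supplied solution and after mixing. Those species absorb mainly in the ultraviolet and blue, so the iron spectrum may rise at its short-wavelength end. With so little iron, absorption and scattering at 660 nm should amount to roughly 0.01 or less, and preparing the solution on the day will help keep it uniform.

The expected readings against dots plus water are therefore about 0.20 for copper and about 0.00 for cobalt, nickel and iron, with roughly 0.01 of variation from cuvettes and pipetting. Students should pick out the copper easily as the only solution with a substantial added band at 660 nm.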